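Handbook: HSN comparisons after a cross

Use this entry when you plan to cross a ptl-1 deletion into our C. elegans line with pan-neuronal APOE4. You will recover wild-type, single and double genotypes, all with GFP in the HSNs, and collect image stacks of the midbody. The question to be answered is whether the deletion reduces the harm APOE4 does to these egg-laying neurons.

The shapes in these stacks arise largely after the axon has grown out. Nearly all axons project properly overall at L4, but by adult day 3, kinks and hooks between soma and vulva are almost three times as frequent with APOE4 as in controls. They may reflect degeneration, though adult growth could also bend the axon or reveal a subtle earlier flaw. Either way, they track bagging (internal hatching) across populations, and the deletion partly suppresses both.

1. Keep all four genotypes. The deletion-only strain exposes changes unrelated to APOE4.

2. Split each into fertile and imaging groups. Put every imaging group on FUdR from mid-to-late L4, in case internal larvae distort the anatomy.

3. Image about 80–100 per genotype on adult day 3, since any excess on day 1 is slight. Take only worms strictly on their sides, so angles are comparable.

4. Leave soma size and brightness out of the verdict. The deletion alone makes the cell body look bigger and fainter with no rise in bagging.

5. Classify paths blind, to prevent bias. Pass a single ventral segment or two segments at a right angle. Fail an extra turn of about 90°, an atypical stretch at about 45°, or an anterior hook, even without a break. Discarding these as guidance errors throws away the signal.

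6. Compare abnormal fractions by chi-squared test, as the calls are categorical. Use path length as support.

7. Tally blebbing, beading and missing processes or cells separately, because they also track bagging. Both APOE4 and the deletion weaken the GFP signal, so verify absences another way. Try differential interference contrast first.

8. Count bagging in the fertile groups to validate both scores in your strains.

9. Write up bent paths as an age-related shape change, since they do not prove cell death. Claim functional rescue from a score only when its ranking of all four genotypes matches bagging.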